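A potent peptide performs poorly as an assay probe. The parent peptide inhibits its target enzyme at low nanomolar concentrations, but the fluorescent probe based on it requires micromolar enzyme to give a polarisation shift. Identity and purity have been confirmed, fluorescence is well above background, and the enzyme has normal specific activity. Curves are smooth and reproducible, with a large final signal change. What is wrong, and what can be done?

The label has most likely weakened binding, either by clashing with the enzyme or by removing a group it recognises, such as a free terminal amine. The large, reproducible shift suggests that the assay is faithfully reporting a weak interaction.

The quickest test is to compare probe and parent as inhibitors in the same activity assay. If the probe is much weaker, move the dye to the opposite terminus or to a position that a structure or substitution scan shows to be exposed. Make two or three versions together, including one with a short PEG spacer and one with a smaller or differently charged dye, and check inhibition before titrating them.

If the probe remains potent, look at what differs between the assays. Tight binding may require a metal, cofactor or substrate present only in the activity mixture, so match the buffer and add these back individually. Match the incubation time too, in case binding is slow. Also check that the probe is at about 1 to 5 nM, since a micromolar probe needs micromolar enzyme however tightly it binds.

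Should no labelled version retain affinity, the existing probe can still support competition assays with enzyme near its Kd, but it will consume protein and cannot rank nanomolar inhibitors. Use the activity assay or SPR for those.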